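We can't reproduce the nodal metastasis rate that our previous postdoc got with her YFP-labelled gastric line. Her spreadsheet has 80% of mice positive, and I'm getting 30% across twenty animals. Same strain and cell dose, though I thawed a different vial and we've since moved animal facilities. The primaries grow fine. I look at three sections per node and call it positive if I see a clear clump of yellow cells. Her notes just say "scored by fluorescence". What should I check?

Check the scoring first. She may have counted single cells or examined whole nodes, whereas three sections can miss small deposits. Ask which nodes she took, at what time and tumour size, and what counted as positive, then rescore any surviving slides or images blind.

Section your negative nodes right through at 100 µm intervals and stain with anti-GFP, which recognises YFP, using a far-red secondary. Include tumour-free nodes, because autofluorescent macrophages could have inflated her rate. In immunocompetent mice, follicular dendritic cells can hold tumour-derived tdTomato without metastasis, and possibly YFP too. Tumour-free controls won't show this, so co-stain for CD21/35 and exclude lacy signal following those networks. Score clumps and single cells separately.

If the gap remains, check your vial for YFP-negative cells by flow, and for mycoplasma and passage number. Normal primary growth doesn't guarantee metastatic ability.

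Then compare it with her stock in mice, matching injection site and endpoint. If both give low rates, investigate the facility, particularly health status and diet.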